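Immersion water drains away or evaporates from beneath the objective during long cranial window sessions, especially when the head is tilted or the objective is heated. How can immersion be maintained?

Replace the water with clear ultrasound gel. Its refractive index is close to water's, it stays put on a tilted head, and it usually lasts an hour or more. Use it neat for steep angles, or dilute it about 1:1 with distilled water for gentler ones. Centrifuge it at around 1,000 to 2,000 g for five to ten minutes to remove bubbles, apply generously to both window and lens, and lower the objective slowly. Compare one field with gel and water to confirm that you aren't losing signal.

For longer sessions, or if you need water for the best resolution, the fix depends on how you are losing it:

- Loss within minutes means leakage or wicking. Build a well by sealing an O-ring or printed ring to the headplate with dental cement or Kwik-Cast, higher on the downhill side and wide enough to clear the objective. Keep fur and light-shielding fabric out of the water.
- Gradual loss suggests evaporation. Use a larger volume and enclose it with a loose sleeve cut from a black balloon, which also blocks stray light.
- Sessions lasting several hours may need replenishment. Tape fine tubing beside the lens and top up between acquisitions, or start a syringe pump at 2 to 5 µL/min and adjust to match the loss.
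- If water spills over the rim, use gel inside the well, or mount future headplates parallel to the window so that it sits level.

To tell leakage from evaporation, fill the well, wait ten minutes and touch tissue around the outside. A wet spot locates the leak.

Keep the objective heater on if you need physiological brain temperature, since an unheated lens cools the cortex by several degrees. Prewarm and degas the water, because cold water releases bubbles as it warms, and these dim the image much as drying does. Afterward, clean off any gel with distilled water and lens tissue before it hardens.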